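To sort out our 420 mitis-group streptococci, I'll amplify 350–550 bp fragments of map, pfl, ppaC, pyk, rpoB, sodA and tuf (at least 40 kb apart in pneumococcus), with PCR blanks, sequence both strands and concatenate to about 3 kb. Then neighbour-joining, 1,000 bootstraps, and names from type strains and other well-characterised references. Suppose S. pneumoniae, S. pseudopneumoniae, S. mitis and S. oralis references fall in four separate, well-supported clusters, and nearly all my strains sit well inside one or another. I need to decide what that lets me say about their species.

Let's follow one streptococcus into the tube. During culture, harvesting and waiting, it may change its gene expression or begin to autolyse, but its housekeeping sequences stay effectively the same. What we amplify is the genotype we wanted to measure.

Its earlier life matters more, because it lived among close relatives and could take up their DNA. Could a borrowed allele give us the wrong name? At a single locus it certainly could. But transformation usually replaces a few kilobases, and our loci are at least 40 kb apart in pneumococcus, so one event will generally alter only one of the seven. To land well inside the wrong cluster, a strain would need replacements at several loci, mostly from the same species. Limited exchange would leave it in its own cluster or push it towards an edge, and pervasive exchange would blur the separation we see.

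We might also worry that pneumococcus and S. pseudopneumoniae are close relatives of the very diverse S. mitis, so no single distance cutoff separates them. But we are assigning by cluster membership, and our references show that these loci resolve all four.

So we can assign each strain lying well inside a cluster to the species of its references, reporting this as identification by multilocus sequence analysis. We leave the few peripheral or intermediate strains provisional, inspect their individual gene trees, and sequence their genomes if needed. The assignments hold even if the branching order between species is uncertain.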